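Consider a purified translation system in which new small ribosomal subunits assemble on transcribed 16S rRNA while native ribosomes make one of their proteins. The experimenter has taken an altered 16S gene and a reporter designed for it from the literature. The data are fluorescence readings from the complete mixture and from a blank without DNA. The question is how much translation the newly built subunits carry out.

Most people would subtract the blank and stop. However, the remainder is approximately F = A + LN, where A is new-subunit output, N is native output from a normal reporter, and L is fractional leak. Because A is small, LN can dominate.

Reports of L conflict (undetectable to about 0.1), so measure it yourself: with native ribosomes alone, L = F/N.

If it is appreciable, complementing both the standard strong Shine–Dalgarno sequence and its 16S partner preserves matched pairing while weakening native pairing. Retest, as leak can reach background, about 2%. Other messages yield no fluorescence, so new subunits may read them.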